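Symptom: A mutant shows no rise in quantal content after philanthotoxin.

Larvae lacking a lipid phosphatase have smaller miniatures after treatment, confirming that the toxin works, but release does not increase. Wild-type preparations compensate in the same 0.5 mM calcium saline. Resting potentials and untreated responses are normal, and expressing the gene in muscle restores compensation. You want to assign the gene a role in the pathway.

Possible causes: Potentiation may never be induced, or it may be induced but not expressed. Some complete blocks exist only in low calcium. Neither muscle rescue nor normal basal transmission settles this.

Main check: Assay treated and untreated larvae of both genotypes at 1.5 mM calcium without altering magnesium. Use two-electrode voltage clamp so that nonlinear summation cannot hide a shortfall. Quantal content equals mean evoked current divided by mean miniature current, and should double within a genotype when miniatures halve. Reassess basal release here.

If compensation returns: Test 0.7 and 1.0 mM to bracket the threshold. Expose fresh preparations to toxin at 0.3 mM, then record immediately on changing to 1.5 mm calcium saline (1.5 millimolar). If they compensate fully, induction was probably intact, so report calcium-sensitive expression. Confirm at low and high calcium in a GluRIIA background.

If only controls compensate: Report a requirement over the concentrations examined, leaving the stage open.

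Caution: Recovery has been shown for a single pathway and cannot be assumed. Until you have checked, limit your conclusion to 0.5 mM.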